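Anyone culturing retina would naturally assume that whatever stains for βIII-tubulin is neuronal. Yet after a loss of blood supply, more glial support cells crawl out of the tissue, and some make this protein too. Stained area then overstates axon regrowth, unless a glial stain is used to tell the two apart.

The general difficulty is that a label earns its reputation in a limited range of samples. Elsewhere, it can have additional owners. Try applying this to the following plan.

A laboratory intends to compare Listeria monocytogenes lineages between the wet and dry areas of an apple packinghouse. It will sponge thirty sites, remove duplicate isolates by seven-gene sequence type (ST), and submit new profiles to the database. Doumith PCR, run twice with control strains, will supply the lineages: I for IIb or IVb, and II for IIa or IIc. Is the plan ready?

Here too, a marker alone will name things on which it was never validated.

| Role | Retina | Packinghouse |
|---|---|---|
| Marker | βIII-tubulin | ORF2819, which gives IIb |
| Intended target | Axons | Lineage I |
| Additional carrier | Some glia | Some lineage III strains |
| Overestimate | Regrowth | Lineage I share |

Duplicate runs and controls cannot help, because the gene really is present.

The plan needs one change. Lineage III can be common in packinghouses and can type as IIb, so new STs need assignment by sequence. Those matching a member of an established clonal complex at six loci normally share its lineage. Place the others in a neighbor-joining tree with references from all four lineages, using core-genome profiles if available, or the seven concatenated, aligned genes. Where a clear placement conflicts with the PCR, follow the tree and list the serogroup separately.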